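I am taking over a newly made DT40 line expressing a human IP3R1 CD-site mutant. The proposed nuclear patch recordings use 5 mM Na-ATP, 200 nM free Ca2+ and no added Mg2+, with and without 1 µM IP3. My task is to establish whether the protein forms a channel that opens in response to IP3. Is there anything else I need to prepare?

This much Na-ATP causes trouble when the question is whether a mutant has weakened inhibition at high Ca2+, because it can make the mutant look normal. For that I would use 100 µM. My question is only whether IP3 opens the channel, and clear openings are all I need. High ATP helps me get them. I'll record with and without IP3, include wild type as a positive control and check that the openings depend on IP3. The 5 mM recipe stays.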